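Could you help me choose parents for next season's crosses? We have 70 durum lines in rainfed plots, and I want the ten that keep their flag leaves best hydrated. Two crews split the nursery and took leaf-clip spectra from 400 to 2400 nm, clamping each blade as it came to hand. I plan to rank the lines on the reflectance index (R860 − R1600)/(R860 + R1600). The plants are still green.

Hold off on ranking, because you could end up selecting for how the crews held the leaves. A flag leaf's lower face returns more near-infrared light and less around 1600 nm, which inflates your index. Structure or composition is the likely cause, since the strong water bands at 1400 and 1900 nm favor the upper face.

1. Fit the PROSPECT leaf model to your existing spectra and extract equivalent water thickness. It has shown no detectable face bias, though on narrow evidence.
2. Return this week and scan both faces of leaves from a spread of lines, labeling each scan.
3. Run paired tests on the lower-minus-upper differences in thickness and in your index. Compare those gaps with the differences separating your best candidates.
4. Weigh those leaves, measure their area, dry them, and check the estimates against (fresh mass − dry mass)/area.
5. Choose parents on fitted thickness if it passes. Otherwise, rescan the nursery on one face.

Subtracting a constant cannot rescue the old index values, because you don't know which scans need it.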